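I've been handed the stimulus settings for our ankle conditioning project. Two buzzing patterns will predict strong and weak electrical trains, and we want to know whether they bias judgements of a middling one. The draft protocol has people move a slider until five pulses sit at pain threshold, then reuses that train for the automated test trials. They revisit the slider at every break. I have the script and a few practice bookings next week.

What bothers me is that someone holding the slider knows what is coming and can stop it. During testing they lose that, and strong trains may sensitize them too. Nobody has pinned down the cause, but I should expect their threshold setting to hurt.

I'll have them set five pulses to −5 on our −50 to +50 scale, where zero is threshold, with a neutral buzz playing. At that current I'll use one pulse for weak trials, seven for strong and three for tests.

My instinct says those tests will now rarely hurt. I shouldn't trust it, since a large majority could still be painful. Next week's bookings must run the real shuffled script, so I can count ratings above zero for each pattern and see whether they average near half. If they run high, I'll try two pulses or −10. Both are guesses needing another pilot, including a check that strong trials still hurt.

Will the breaks rescue things? No, each reset repeats the same mismatch. I'll keep them for drift and suspect overcorrection if currents and ratings climb together. Both patterns get identical tests, and my outcome is their within-person difference.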